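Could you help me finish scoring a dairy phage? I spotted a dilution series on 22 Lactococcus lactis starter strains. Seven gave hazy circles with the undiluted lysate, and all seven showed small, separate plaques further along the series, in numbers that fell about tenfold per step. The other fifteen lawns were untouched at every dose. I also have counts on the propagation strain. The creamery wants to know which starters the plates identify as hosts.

You can score these directly. A hazy circle leaves host status open when it fades on dilution without ever giving plaques, and then you would need to look for a titre rise in broth. Each of your seven gave separate plaques, which already demonstrate replication, so list them as hosts. For each, divide the plaque count by the volume spotted and the dilution, then divide that titre by the titre on the propagation strain to obtain efficiency of plating. Tell the creamery that the other fifteen showed no effect in the spot assay.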